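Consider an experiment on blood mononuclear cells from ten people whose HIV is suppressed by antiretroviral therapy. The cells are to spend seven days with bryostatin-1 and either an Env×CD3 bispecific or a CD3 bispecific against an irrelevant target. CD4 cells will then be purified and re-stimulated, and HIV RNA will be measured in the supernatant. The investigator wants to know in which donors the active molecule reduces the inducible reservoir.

The usual analysis compares active with control bispecific and reads equal RNA as failure. However, a PKC agonist such as bryostatin-1 may itself lower the response to re-stimulation, possibly by depleting or desensitizing responsive cells. Both arms then fall together, and a working bispecific can appear inert.

For every donor, therefore, prepare replicate cultures with vehicle (V), agonist alone (A), agonist plus control (C), and agonist plus active bispecific (T). Match bispecific concentrations, maintain antiretrovirals, and re-stimulate equal numbers of viable CD4 cells from all arms for three days.

Calculate A/V first. Flag donors whose drop exceeds replicate variation, using a rule set before seeing T. Confirm that C/A is near one and that C is well above the quantification limit. Then calculate 100 × (1 − T/C) from medians and apply a rank test.

A null result in a flagged donor is inconclusive about killing. Report everyone, both pooled and grouped by flag. Allow for perhaps half being flagged, although the evidence is thin and your own A/V ratios are the better guide.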